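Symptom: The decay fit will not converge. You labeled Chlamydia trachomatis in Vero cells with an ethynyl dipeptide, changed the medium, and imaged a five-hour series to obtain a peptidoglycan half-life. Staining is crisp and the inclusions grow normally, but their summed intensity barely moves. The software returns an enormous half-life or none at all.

The usual response is to chase longer or add unlabeled D-Ala-D-Ala, but neither reliably stops leftover intracellular probe from replenishing a rapidly degraded wall. Instead, confirm that 125 µM MP265 prevents labeling, add it when the chase begins, and fix at 0, 5, 15, 30, 45 and 60 minutes. Check that the bacteria remain intact, fit this curve, and report loss during synthesis arrest. Wash the drug out of spare wells, where renewed signal without new probe exposes the hidden supply. Accept slow turnover only if blocked cultures stay bright.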